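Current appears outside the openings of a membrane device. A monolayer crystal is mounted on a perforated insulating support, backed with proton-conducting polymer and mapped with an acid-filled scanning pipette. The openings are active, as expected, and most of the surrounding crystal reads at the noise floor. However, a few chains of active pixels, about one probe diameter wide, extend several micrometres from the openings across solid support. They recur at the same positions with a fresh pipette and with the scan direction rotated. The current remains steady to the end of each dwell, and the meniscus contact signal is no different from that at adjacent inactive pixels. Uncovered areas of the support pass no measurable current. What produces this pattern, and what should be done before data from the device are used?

The chains are most likely wrinkles in the monolayer that connect to the openings. Protons cross the crystal at the wrinkle, where strain and curvature can ease permeation, then travel along the cavity beneath the fold to the backing. Trapped water probably provides that path, though the filling is unconfirmed. The chains appear one probe wide because the meniscus sets the resolution.

Their reproducibility argues against tip artefacts and electrolyte trails, the steady current against charging, and the unchanged contact signal against altered wetting. The silent bare support excludes general leakage.

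Before using the data, overlay the current map on a tapping-mode AFM image taken after polymer coating, which itself creates wrinkles. Include neighbouring openings, since a wrinkle may connect to one outside the map. Continuous ridges leading to the openings would support this explanation. If there are none, look for a tear in the crystal or a polymer-filled crack in the support, leaving SEM until last because it can damage the device. Currents approaching those on bare polymer also suggest a breach, and affected openings should be excluded.

If they are wrinkles, the device remains usable, but supported crystal cannot all be treated as a blank. Mask the chains with a margin of one probe diameter, take the background from flat, quiet regions away from the rims and redo any earlier subtraction. Report wrinkle currents separately, since the active area extends beyond the openings. Should too little quiet crystal remain, prepare a flatter transfer.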